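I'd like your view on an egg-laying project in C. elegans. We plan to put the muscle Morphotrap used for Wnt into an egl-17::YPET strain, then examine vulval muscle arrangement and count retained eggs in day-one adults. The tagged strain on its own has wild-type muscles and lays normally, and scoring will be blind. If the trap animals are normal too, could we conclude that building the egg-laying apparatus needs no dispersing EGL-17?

Most people would ask whether the tag damages the ligand, but your tagged strain's normal anatomy and laying answer that well enough here.

My concern is that you would be interpreting an absence of effect from a tool validated on something else. A trap can hold one tagged protein and miss the next, in which case treated animals are effectively more controls. Your comparison would then favour "no requirement" whatever the truth.

For your pairing, this is what happens in larvae. Despite the compatible tag, muscle Morphotrap captures no visible EGL-17::YPET, and the sex myoblasts, which later make the vulval muscles, migrate normally. The reason is unknown. Normal adults would therefore not support your conclusion.

Use the ligand's receptor as the sink, by inserting one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. Check by spinning disk that your tagged ligand appears on muscles near its source only in animals carrying this construct. Then quantify ligand inside correctly positioned myoblasts, against controls at the same stage, since stray cells differ in their distance from the source.

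Expect about half the myoblasts to be misplaced. Depletion is partial, and a little ligand can be enough, so some normal animals would still not show that dispersal is dispensable. The evidence for this sink is larval, so assess adult patterning separately, and verify capture and depletion at the stages you want to make claims about.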